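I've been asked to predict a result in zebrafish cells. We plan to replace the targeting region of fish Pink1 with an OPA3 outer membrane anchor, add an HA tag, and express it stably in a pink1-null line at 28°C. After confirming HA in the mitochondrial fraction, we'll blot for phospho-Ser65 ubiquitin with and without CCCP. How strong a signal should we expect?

Any forecast from that HA band uses one completed step to vouch for a whole process. Such forecasts run high, because the remaining steps can fail unseen. I remember that some Pseudomonas mutants make perfect clearing zones on milk agar, yet grow poorly alone on milk protein: the zone reports one secreted enzyme, and feeding takes another too.

Mitochondrial HA would be my clearing zone. If I promise a strong signal and we get blank lanes, we may blame the antibody, or decide that the fish kinase is feeble.

With human PINK1, an anchor can give ample protein and no detectable phosphorylation of ubiquitin or Parkin in either condition, probably because activation depends on the TOM import complex. It also needs the helix starting at Ile111, predicted to pack against the C-terminal extension. Some groups do get Parkin recruitment with anchored fusions, and fish may differ, so my prediction of little or no signal is provisional.

To settle it, I'll align the proteins and retain everything from the equivalent of Ile111. Then I'll compare anchored, HSP60-presequence, wild-type and kinase-inactive versions at similar expression, starting with three hours of 10 µM CCCP against vehicle, confirming depolarization, and scoring phospho-ubiquitin separately from HA.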